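Detergent lysis is meant to make hantavirus-infected cells safe to take out of containment. I read that unheated SDS, though effective against free virus, can leave infected cells infectious, possibly because the thick lysate shields the virus. The treatment therefore has to be validated on infected cells.

My other reading concerned targocil, which stops Staphylococcus aureus growing in broth by blocking export of a wall polymer. In serum, even a far larger dose can fail to stop that polymer accumulating, for unknown reasons. Both times, the tidier preparation makes the target look more vulnerable.

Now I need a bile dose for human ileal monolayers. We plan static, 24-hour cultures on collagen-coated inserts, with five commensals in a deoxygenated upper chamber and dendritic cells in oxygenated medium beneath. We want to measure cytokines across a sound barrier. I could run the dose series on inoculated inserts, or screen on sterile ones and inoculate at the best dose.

A sterile insert is my free virus or my broth, and it could condemn a dose that the finished culture withstands. The match is imperfect, because my missing ingredient is itself harmful. In comparable duodenal cultures, fasted-state bile and commensals each can ruin the barrier, yet together they spare it, by an unresolved mechanism. A bacteria-only screen could therefore mislead me too. For ileum and these strains, that remains a suspicion.

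I will choose on the inoculated inserts, using 0, 2, 4 and 8 mM conjugated bile salts at 4:1 with phosphatidylcholine. Sterile partners should reveal any protection, but neither single-component group has to stay healthy. A dose passes if its combined wells match hypoxic wells without bile or bacteria in live/dead staining and Lucifer Yellow permeability.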